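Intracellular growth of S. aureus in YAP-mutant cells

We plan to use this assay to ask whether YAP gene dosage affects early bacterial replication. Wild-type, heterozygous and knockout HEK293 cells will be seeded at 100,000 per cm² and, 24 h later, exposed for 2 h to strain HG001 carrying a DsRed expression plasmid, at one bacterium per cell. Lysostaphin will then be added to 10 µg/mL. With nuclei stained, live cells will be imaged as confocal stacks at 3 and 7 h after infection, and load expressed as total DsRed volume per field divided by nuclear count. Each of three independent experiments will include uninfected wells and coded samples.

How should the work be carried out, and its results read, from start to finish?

Let's start with the rates. With extracellular doubling every 30 to 60 minutes, one bacterium per cell becomes roughly 4 to 16 during exposure, so uptake could vary between wells. We handle that using each well's 3 h baseline. Lysostaphin at 10 µg/mL clears accessible bacteria well within the preceding hour, while its uptake into cells should be minor over this period.

Could DsRed lag behind growth? Common fast variants mature in roughly an hour, compared with intracellular doubling times of roughly one to several hours. Daughters also inherit mature protein, and we measure volume, so they need only remain above threshold. We confirm that dim cocci are still detected.

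Our denominator grows only about 10 to 15% in four hours, which is small beside a severalfold bacterial increase. Heavy cell loss is unlikely this early at this dose, and nuclear counts would reveal it.

We can therefore proceed as planned: infect all lines from one inoculum, add lysostaphin at 2 h and leave it present, then collect full-depth, unsaturated stacks with fixed settings, using uninfected wells to set background. We read 3 h load as uptake plus early survival, and the 7 h to 3 h ratio as net intracellular growth. A graded ratio across wild-type, heterozygous and knockout cells supports a dosage effect.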